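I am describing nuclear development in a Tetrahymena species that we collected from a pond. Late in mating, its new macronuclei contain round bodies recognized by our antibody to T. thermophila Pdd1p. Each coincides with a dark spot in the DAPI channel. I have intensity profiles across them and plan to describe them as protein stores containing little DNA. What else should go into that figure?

The Pdd1p labeling is the warning sign. In T. thermophila, such bodies are DAPI-dim but stain strongly with an anti-DNA antibody, so they probably concentrate DNA. That evidence is qualitative, and your species needs its own test. Co-stain for Pdd1p and double-stranded DNA using antibodies from different hosts, confirm that DNase removes the DNA signal, and compare background-subtracted intensity in bodies and nucleoplasm. Brighter bodies would argue against depletion. Add in situ hybridization if you know an eliminated repeat. Simply changing dyes cannot settle this, because the unexplained bias may carry over.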